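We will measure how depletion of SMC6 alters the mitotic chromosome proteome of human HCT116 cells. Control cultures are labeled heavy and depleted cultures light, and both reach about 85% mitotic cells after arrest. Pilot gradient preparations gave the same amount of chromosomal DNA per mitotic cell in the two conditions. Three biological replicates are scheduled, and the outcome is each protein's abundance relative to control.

The standard choice is to combine equal numbers of mitotic cells before lysis, and we will follow it. That choice becomes unsafe when a depletion causes chromosomes to be lost preferentially during isolation, as removal of condensin appears to do. Such samples need separate purification followed by matching on DNA. Here the pilot yields are equal, so there is no recovery difference to correct. Early mixing also lets both populations share every handling loss, whereas separate isolations would add independent errors.

For each replicate, we will count cells, confirm the mitotic index and mix the cultures one to one. The mixture will pass through lysis, gradients, digestion and mass spectrometry as a single sample.

We will calculate R as light/heavy and verify that the core histones cluster near one. Minor counting error will be removed by reporting log2(R_protein/R_H4). SMC6 itself should fall clearly, and its partners are expected to follow. Other proteins will be called changed when their shifts agree across replicates, and the most important will be examined by microscopy.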